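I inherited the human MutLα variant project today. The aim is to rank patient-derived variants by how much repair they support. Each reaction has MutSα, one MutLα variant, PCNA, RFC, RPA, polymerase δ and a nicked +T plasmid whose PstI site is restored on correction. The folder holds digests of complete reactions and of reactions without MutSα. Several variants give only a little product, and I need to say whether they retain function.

Could I get fragments without synthesis? Yes, because PstI nicks the insertion-free strand, and MutLα could nick close by on the other. Each variant therefore needs its own polymerase-free tube, with MutSα and everything else retained. I'll subtract that tube's percent cleaved from the complete reaction's.

I won't subtract the MutSα-free lanes, which lose those nicks and might gain strand displacement. For mispair dependence, I'll use the human counterpart of binding-defective yeast Msh2-Msh6(F337A). Human MutSα may not suppress displacement, so I'll check by comparing that mutant with no MutSα.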